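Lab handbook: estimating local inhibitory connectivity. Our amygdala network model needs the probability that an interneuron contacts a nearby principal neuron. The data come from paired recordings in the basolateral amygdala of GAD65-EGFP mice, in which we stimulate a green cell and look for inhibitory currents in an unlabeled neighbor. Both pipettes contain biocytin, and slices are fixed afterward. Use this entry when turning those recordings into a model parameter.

1. Identify each stimulated cell from its fill. Although this line marks interneurons in cortex, about a third of its green cells here appear to be principal neurons, which would be scored as failed inhibitory connections.

2. Accept cells with sparse spines and VGAT-positive boutons. Dense spines on pyramidal-like dendrites, with CaMKII staining, indicate principal neurons. Size and firing cannot decide, because CCK basket cells are also large and fairly broad-spiking.

3. Stain sections from several mice for CaMKII and interneuron markers, ideally adding Slc17a7 and Gad1 probes, because the one-third figure is provisional. Calculate p as excitatory green cells divided by green cells examined.

4. Divide connected pairs by tested pairs using confirmed interneurons only, since pooling could lower the probability by about a third. List principal and unresolved cells separately.

5. Compare your recorded excitatory share with p, because a value near zero suggests misclassification or selective patching. Recalculate with unresolved cells to see whether they matter.

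6. Schedule at least N/(1 − p) green cells for N interneurons, to cover exclusions.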